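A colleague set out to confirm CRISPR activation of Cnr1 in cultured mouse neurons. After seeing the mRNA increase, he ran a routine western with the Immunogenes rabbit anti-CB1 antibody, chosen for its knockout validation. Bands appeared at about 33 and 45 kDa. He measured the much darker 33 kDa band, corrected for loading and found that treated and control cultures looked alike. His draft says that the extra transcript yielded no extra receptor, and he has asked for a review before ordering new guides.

**Review**

The new guides can wait, because the band he measured is expected to stay flat even when activation works. With this antibody, the response tends to appear in the faint ~45 kDa band, which strengthens roughly two- to fivefold in culture. A knockout reveals which bands require the gene. It cannot reveal which will grow when transcription increases.

Drawing one box around both bands would still understate the effect. If the responsive band makes up a fraction f of the control signal and rises F-fold, the total changes by 1 + f(F − 1). A band that supplied a tenth of the signal and quadrupled would lift the total only 1.3-fold.

I recommend these steps:

1. Commit to ~45 kDa as the primary readout before further measurement. This is the change that matters most.
2. Blot serial dilutions of lysate to find where each band responds linearly. Use separate exposures if necessary, since a saturated band can appear constant when it is not.
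3. Normalize each band to loading, then divide by the mean normalized signal of that same band in controls.
4. Present both results, including an unchanged one. Name the bands by apparent mass. Glycosylation and alternative splicing are possible explanations, but calling the lower band immature or nonspecific would require testing.
5. Ask whether protein and mRNA move in the same direction, without expecting their fold changes to match.
6. Seek independent support from another antibody, such as Cayman anti-CB1, or a functional assay, such as agonist-induced suppression of synaptic transmission.

The evidence behind this pattern is narrow, and other laboratories have had mixed results, so he should confirm it in fresh cultures. If he changes antibody, target or species, he should identify the responsive band in a pilot and verify it in independent samples. It need not be the heavier or fainter one.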